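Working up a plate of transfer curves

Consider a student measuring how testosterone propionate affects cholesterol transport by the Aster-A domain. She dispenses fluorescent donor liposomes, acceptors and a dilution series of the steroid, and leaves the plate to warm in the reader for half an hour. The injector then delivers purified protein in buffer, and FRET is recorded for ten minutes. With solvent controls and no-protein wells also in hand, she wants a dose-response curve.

Use ordinary initial rates. Correct each starting slope by subtracting its no-protein counterpart, then plot 1 − v(dose)/v(solvent) against concentration.

Early slopes become misleading when an Aster domain sits with excess steroid before meeting any lipid. That sequence produces a temporary pause followed by fast transport, apparently because the membranes draw the steroid away. In this student's plate, steroid and liposomes had half an hour together before the protein arrived. Redistribution has already had its chance, so her starting slopes are a fair measure, even if the highest dose blocks only part of the activity.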